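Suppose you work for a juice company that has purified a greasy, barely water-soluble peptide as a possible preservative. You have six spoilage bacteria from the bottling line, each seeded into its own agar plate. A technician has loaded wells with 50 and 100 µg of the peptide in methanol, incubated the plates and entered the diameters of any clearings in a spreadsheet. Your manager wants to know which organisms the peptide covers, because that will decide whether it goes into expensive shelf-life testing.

The zone around a hydrophobic peptide can shrink as the dose increases, and it can be gone at ten times the dose that worked best. You have learned that squared zone width rises linearly with log dose, and you might expect a plateau once the solution saturates. Both ideas tell you that a heavy dose is the safest test. Yet both doses in this spreadsheet could lie above the active range, and you could reject a useful preservative.

So begin by spreading your doses over several orders of magnitude. Give each organism 0.05, 0.5, 5, 50 and 100 µg, and include a solvent control. Hold the volume fixed and write down the concentrations. In 50 µL, those doses run from 0.001 to 2 mg/mL.

Next, find the widest zone and fill in doublings and halvings around that dose. Pay particular attention to the gap between the last dose that clears and the next that fails. Leave room between wells for the largest zone you have seen, with some to spare, since it may fall in the middle of the series.

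If a heavy dose is blank, load it again next to an active dilution from the same tube. When only the dilution clears, you know that the material is sound and the lawn is sensitive.

Finally, graph everything, blanks included, and give your manager three doses for each inhibited organism: the lowest active, the best and the highest active. Fit the usual line where zones climb steadily, but never carry it or a plateau through a fall.

Our knowledge here rests on a single peptide and bacterium. We do not know the mechanism, how common it is, or whether it happens in liquid. Before choosing a level for juice, therefore, run broth dilutions and read every tube.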